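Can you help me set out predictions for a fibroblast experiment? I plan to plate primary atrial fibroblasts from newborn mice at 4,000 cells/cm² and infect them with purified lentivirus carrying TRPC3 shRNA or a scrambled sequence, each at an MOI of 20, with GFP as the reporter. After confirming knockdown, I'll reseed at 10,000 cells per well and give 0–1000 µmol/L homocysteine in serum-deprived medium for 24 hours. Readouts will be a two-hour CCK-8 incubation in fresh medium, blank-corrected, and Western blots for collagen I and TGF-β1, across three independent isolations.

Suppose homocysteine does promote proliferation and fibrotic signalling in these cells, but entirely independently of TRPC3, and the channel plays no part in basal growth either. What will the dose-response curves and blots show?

The straightforward prediction is that the TRPC3 knockdown and scrambled groups will look the same. Homocysteine should raise the CCK-8 signal, collagen I and TGF-β1 in both, because the pathway it uses remains intact.

What might disturb this is the infection, since an MOI of 20 can stress primary fibroblasts, and serum deprivation with high homocysteine could add to that. To mimic a knockdown effect, though, the stress would have to fall more heavily on the TRPC3 shRNA cells. Both groups receive purified virus at the same MOI, express GFP and a hairpin, and get the same homocysteine treatment. Reseeding equal numbers afterwards also removes differences from early cell loss. Any remaining burden of infection should affect both curves alike, without opening a gap between them.

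The straightforward prediction therefore holds. The CCK-8 curves will start from the same baseline at zero homocysteine and rise together, overlapping within the variation among your three isolations. They may level off or dip towards 1000 µmol/L, but would do so in both groups. On the blots, collagen I and TGF-β1 will be similar at baseline and increase to a similar extent at each effective dose, while TRPC3 stays reduced only in the knockdown cells. Statistically, expect an effect of homocysteine dose, with no effect of shRNA and no interaction between the two.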